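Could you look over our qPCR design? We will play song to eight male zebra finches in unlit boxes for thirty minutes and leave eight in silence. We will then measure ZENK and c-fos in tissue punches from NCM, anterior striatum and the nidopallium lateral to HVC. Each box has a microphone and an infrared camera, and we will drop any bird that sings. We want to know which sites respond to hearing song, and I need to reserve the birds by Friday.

Reserve more birds, because your comparison needs eight listeners that sit still. Song can set half or more hopping even in darkness, and hopping induces ZENK in anterior striatum and lateral to HVC. Two of your three punches could look auditory through movement alone.

Pilot the stimulus and estimate p, the fraction staying awake, silent and still. Allocate about 8/p birds to playback, which means sixteen if half qualify. That fraction rests on little evidence, so let your pilot decide, and allow for losing controls too.

Have someone blind to treatment count hops, steps and wing movements during the session and the preceding hour. There is no validated cutoff, so set one from resting controls before running any plates. Apply it to both groups and report exclusions, since calm birds may be less responsive.

Call a site hearing-responsive when still listeners exceed still controls, and analyze movers separately. Add a cerebellar lobule VI punch, revisiting the video if it shows induction. Finally, verify punch positions histologically, because auditory and movement areas cannot be separated once homogenized together.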